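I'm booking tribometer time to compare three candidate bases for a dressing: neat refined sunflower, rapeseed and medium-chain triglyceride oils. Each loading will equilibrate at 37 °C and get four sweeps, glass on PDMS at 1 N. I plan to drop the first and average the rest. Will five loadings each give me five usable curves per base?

Averaging repeated passes over one sample can conceal a difference confined to one pass, provided that the sample changes between them. A T cell culture's half-maximal dose similarly conceals a few highly sensitive cells among many ordinary ones. With mayonnaise, sweeps really are successive states: thickened reduced-fat products lose friction faster than full-fat ones, so you must keep sweep 1 and average matching sweeps across loadings.

That requires a structure which shear or warmth can alter. Your samples are single-phase Newtonian liquids, already at temperature, with no droplets to merge or thickener network to break. An unusual first sweep would reflect conditioning of the contact.

So yes, book the fifteen loadings. Discard sweep 1, average sweeps 2 to 4 at each speed, and use the five resulting curves per oil for your means and standard deviations.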